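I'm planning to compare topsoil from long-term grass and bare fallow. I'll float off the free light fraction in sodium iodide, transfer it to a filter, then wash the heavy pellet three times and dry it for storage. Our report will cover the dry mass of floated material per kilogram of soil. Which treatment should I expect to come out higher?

A rinse that precedes a comparison makes me pause, since it can remove unequal amounts of the target. Clumping bacteria, for example, wash off roots and end up undercounted against dispersed strains. Likewise, three washes of a sodium-laden heavy pellet can release about a tenth of the soil's carbon and spoil a budget.

That may well happen in your tubes, but it matters only if the pellet contributes to your answer. Your floated material is already on the filter, and its mass is divided by the starting soil mass. Later losses from the pellet can change neither number. Expect more under grass, which keeps supplying roots and litter, and wash the pellets as planned.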